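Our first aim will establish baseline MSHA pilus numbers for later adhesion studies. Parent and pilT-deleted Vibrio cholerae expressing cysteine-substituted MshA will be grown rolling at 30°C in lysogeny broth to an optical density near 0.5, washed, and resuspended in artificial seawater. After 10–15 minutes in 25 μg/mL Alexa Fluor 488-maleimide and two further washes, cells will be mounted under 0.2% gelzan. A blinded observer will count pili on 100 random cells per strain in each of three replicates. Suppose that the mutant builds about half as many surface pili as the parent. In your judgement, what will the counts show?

I'm following a cell out of the rolling culture, through the spins and into seawater. If it lacks PilT, it cannot readily withdraw its pili, so I wonder whether they snap off. But MSHA pili are short, and the parent also keeps its pili extended through the same handling. Ordinary washing is much gentler than deliberate shearing. To turn a half into a quarter, it would have to strip an extra half of the mutant's pili, which seems unlikely.

Next the cell spends roughly half an hour without nutrients, being labelled and washed. Seawater is a natural setting for it, and MSHA pili persist there. Exposed cysteines take up dye directly, so the mutant needs no retraction to make its surface pili visible.

Finally it meets the pad. Could contact prompt the parent alone to retract? It would have to lose half its pili to erase the difference. Some retraction may occur, particularly with prolonged illumination, but I wouldn't expect that much in snapshots taken promptly under soft gelzan.

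I expect the counts to show about half as many pili per cell in the mutant as in the parent. Very short or overlapping fibres will make both absolute counts somewhat low, but the comparison should hold.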